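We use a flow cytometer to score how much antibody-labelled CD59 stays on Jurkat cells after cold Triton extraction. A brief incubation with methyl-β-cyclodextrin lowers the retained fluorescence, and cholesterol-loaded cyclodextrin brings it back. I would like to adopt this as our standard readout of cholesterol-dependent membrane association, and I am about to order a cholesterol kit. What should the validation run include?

Measure phosphatidylcholine and sphingolipids as well as cholesterol. Your cytometer reports detergent resistance, which depends on all three. Gentle cyclodextrin exposure can release a protein and shrink the shares of those other lipids with no apparent change in total cholesterol. Loading cholesterol may reverse the release anyway, perhaps by restoring membrane order, so the kit and the rescue could both miss what was extracted.

In three or more independent runs, split cells into vehicle, treated, add-back and time-matched recovery tubes. Take part of each for cytometry. From the remainder, prepare washed, nucleus-free membranes without detergent, assay protein and cholesterol, and quantify the other classes by mass spectrometry. Express each per milligram of protein and calculate its loss as 1 − treated/vehicle.

A selective cholesterol loss, with both cholesterol and fluorescence returning to baseline on add-back, supports your interpretation. Otherwise, call the signal cyclodextrin-sensitive and reversed by cholesterol loading, and test whether reduced cholesterol synthesis reproduces it. Findings differ between laboratories, and cholesterol often does fall substantially, so let this run establish what happens in your Jurkat cells.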